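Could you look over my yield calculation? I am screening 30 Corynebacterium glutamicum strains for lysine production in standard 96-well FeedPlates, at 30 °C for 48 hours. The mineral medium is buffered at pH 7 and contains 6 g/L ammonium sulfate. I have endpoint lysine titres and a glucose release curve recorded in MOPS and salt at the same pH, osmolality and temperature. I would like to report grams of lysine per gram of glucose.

A release curve arises as water enters the silicone, dissolves the embedded crystals and lets glucose escape. Osmosis drives this, but in the standard matrix ammonium also roughly halves measurable delivery, with the effect levelling off above about 20 mM. Your medium holds about 90 mM, so the MOPS curve would double your estimated feed and halve your yields. Ammonia may react with glucose inside the silicone, although this is unproven.

Here is what I would do.

1. Fill unused wells with your complete medium, without cells, and incubate them as you did the screen.
2. Assay three separate wells at each of several times through 48 hours, weighing to correct for evaporation.
3. Fit glucose mass as m = v × t + m0, where v is the rate, t is time and m0 is the initial burst. Omit the saturating region above about 13 mg.
4. Divide lysine mass by the glucose delivered, less any left over.

Report the yields as based on assayable glucose, since it is unknown whether cells can use the suspected reaction products.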